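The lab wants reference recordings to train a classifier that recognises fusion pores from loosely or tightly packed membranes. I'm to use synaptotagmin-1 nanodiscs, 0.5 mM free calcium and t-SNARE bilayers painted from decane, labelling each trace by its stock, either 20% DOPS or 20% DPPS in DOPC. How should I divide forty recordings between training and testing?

Any split assumes that the labels are true, and mine would be assigned upstream of a step that can discard an ingredient. Passing a mixture through a solvent favours whatever dissolves. The same error would then sit in both the training and test sets, where validation couldn't expose it.

Because DPPS hardly dissolves in decane, my tightly packed class would probably consist of whichever depleted membranes survived. The classifier might score well by recognising a shortage of PS. Substituting DOPS would simply erase that class.

I need to collect the traces differently. For both classes, I'll mix 5 µL of lipid, suspended at 30 mM in water, with 1 µL of t-SNARE liposomes. That dries over the aperture under vacuum for 60 minutes. I'll add the trans buffer, press it through the dried plug, add the cis buffer, and close the hole with a brush wetted in plain decane. A good seal won't prove incorporation, so I'll confirm in separate runs that calcium stabilises synaptotagmin-1 pores with DOPS but not DPPS, and that synaptotagmin-7 still responds with DPPS. Then I'll hold out ten whole bilayers, five per class.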